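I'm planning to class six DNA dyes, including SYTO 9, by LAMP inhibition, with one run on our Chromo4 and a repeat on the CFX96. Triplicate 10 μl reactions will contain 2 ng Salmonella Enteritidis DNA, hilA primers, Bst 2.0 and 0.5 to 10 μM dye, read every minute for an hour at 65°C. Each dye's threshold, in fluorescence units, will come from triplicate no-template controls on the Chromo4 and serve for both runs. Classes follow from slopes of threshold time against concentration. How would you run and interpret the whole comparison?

I first ask what changes between runs besides the reactions. The Chromo4 and CFX96 have different optics, gains and baseline processing, so their fluorescence units are not interchangeable. A Chromo4 threshold could fall within CFX96 background or above a dim reaction's plateau.

Would that error cancel in a slope? Only if it shifted every concentration equally. Across a twentyfold dye range, however, background and amplitude both change. Dim curves cross a misplaced threshold late or never, while bright ones cross early. Even a severalfold scale difference, which is plausible, could add minutes unevenly, hiding mild inhibition or changing a class.

I also wonder about nonspecific amplification in hour-long no-template reactions. That would inflate thresholds, but using only their early, flat readings avoids it.

So I would not share thresholds. I would run no-template controls for each dye and concentration on each instrument, check channel suitability and saturation, and subtract each well's baseline. I would then time each curve at a fixed fraction of its own rise, or at its steepest point, using the controls to confirm real signal. I would fit slopes separately per instrument, record failed amplification separately, and compare rankings. Consistently steeper positive slopes indicate stronger inhibition, whereas disagreement under the borrowed threshold could be purely optical.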